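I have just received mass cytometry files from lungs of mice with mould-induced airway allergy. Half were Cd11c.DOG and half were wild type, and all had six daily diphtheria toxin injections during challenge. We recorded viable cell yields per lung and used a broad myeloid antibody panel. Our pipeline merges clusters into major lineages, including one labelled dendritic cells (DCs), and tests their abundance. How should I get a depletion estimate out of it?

Undo the DC merge first. A merged cluster behaves like a broad flow gate: after repeated dosing in allergic lung, CD64+ inflammatory DCs can expand past control numbers and cancel the conventional DC deficit. Neither an MHCII+CD11c+ cluster nor its CD11b+ branch need shrink when depletion succeeds.

1. Cluster both genotypes together, making sure XCR1, CD11b, Mgl2, CD26 and CD64 contribute. Never label a cluster as macrophages from CD64 alone.
2. Annotate XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ inflammatory DCs against the allergic wild-type samples. Dim Mgl2 does not make a cell a cDC2.
3. Multiply each cluster's fraction of viable cells by that lung's yield, and show both fractions and counts.
4. Take 1 − (transgenic mean / wild-type mean) for each conventional subset's count as your estimate.
5. Compare gains with losses across all DC clusters, including unlabelled ones. The offset has been characterised in just one setting, so yours may differ.
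6. Verify reductions in plasmacytoid DCs and alveolar macrophages. If these and cDC1s remain, investigate the dosing.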